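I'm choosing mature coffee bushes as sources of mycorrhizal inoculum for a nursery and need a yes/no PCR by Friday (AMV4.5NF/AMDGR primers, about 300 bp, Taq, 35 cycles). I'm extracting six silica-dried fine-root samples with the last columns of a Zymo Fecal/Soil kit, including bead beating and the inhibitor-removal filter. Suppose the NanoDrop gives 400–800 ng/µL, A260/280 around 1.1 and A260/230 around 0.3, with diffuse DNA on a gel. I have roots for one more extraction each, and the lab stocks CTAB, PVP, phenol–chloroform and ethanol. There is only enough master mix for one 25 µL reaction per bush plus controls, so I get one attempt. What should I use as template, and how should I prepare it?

Look first at what the NanoDrop is measuring. Ratios of 1.1 and 0.3 mean that much of the absorbance is not DNA, so 400–800 ng/µL is not a usable concentration. Your extracts differ from the instrument's blank by whatever came from the roots and whatever came from the kit, including the final filter. Root phenolics could inhibit Taq, but absorbance alone cannot identify the contaminant or tell us how inhibitory it is.

The gel is more helpful, because visible DNA suggests at least a few nanograms per microlitre. A diffuse appearance is expected after bead beating, and shearing rarely matters for a 300 bp target. Most of that DNA will be coffee, but the fungal ribosomal target has multiple copies, and 35 cycles should leave room for modest dilution.

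Would starting again be safer? CTAB with PVP is reasonable for phenolic roots, but it would consume your remaining material, could carry over its own inhibitors, and would still be untested in PCR. Your present extracts have already passed through a step designed to remove phenolics. Phenol–chloroform cleanup and precipitation would risk losing scarce DNA without guaranteeing better amplification.

Dilution lowers every soluble inhibitor, whatever its identity. The danger is overdoing it by trusting the NanoDrop, since diluting several hundredfold could lose the target from lightly colonised roots. One microlitre of a tenfold dilution in 25 µL dilutes contaminants 250-fold while probably supplying a few hundred picograms of DNA or more.

Use the existing kit extracts, diluted 1:10 in nuclease-free water, at 1 µL per reaction, and keep the spare roots dry. Run a no-template control, and spike your positive control with 1 µL of the pooled dilutions to reveal any general inhibition. I am moderately confident that well-colonised roots will amplify, so choose bushes giving a clear band on Friday and treat the blanks as unconfirmed, since individual extracts may still inhibit.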